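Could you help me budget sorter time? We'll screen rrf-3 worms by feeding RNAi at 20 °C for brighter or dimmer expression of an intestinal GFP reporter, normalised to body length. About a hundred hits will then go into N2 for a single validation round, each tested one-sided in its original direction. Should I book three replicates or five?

The booking depends on an assumption in your test, that an effect keeps its sign when the animal becomes less sensitive to the treatment. Sensitivity may govern where a gene is silenced as well as how severely, and either could turn an increase into a decrease.

Your rrf-3 worms are hypersensitive to RNAi. A clone that dims them but brightens N2 would be scored as a failure by a one-sided test, however many replicates you ran.

Hits from an enhanced strain often shrink in wild type, but a few can reverse substantially. That rests on one dye-uptake assay, so treat it as a possibility for your reporter and schedule a design that would reveal it. I would start with three replicates of both strains, stage-matched in the same sessions. Calculate log2 ratios to each strain's own empty vector, use two-sided tests, and list as reversed any clone whose intervals lie on opposite sides of zero. Reserve another session to confirm those and to feed them to rrf-3 diluted with empty-vector bacteria. If depth is responsible, dilution should recover the N2 direction. If it doesn't, allow time for gut-restricted and neuronal knockdowns.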